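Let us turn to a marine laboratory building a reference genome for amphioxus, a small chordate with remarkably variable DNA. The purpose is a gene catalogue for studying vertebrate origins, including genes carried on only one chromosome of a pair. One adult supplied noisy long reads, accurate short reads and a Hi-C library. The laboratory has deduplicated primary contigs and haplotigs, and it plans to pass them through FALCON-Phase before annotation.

Such contigs arise when an assembler meets two versions of a region, builds one into the primary and writes the other as a haplotig. FALCON-Phase aligns them, cuts them into matching blocks and assigns phase using Hi-C. But a haplotig can finish inside DNA that its partner lacks. Only the aligned span survives default cutting, so a catalogue can lose real genes, with up to tens of megabases of sequence.

You prevent this by altering the script that writes placements. Give every placed haplotig the interval from zero to its entire length, and use its alignment to find its position on the primary. After mincing again, reconcile total bases with the input, listing unplaced haplotigs apart.

Let the short reads audit the result. Compare Merqury spectra for the input and for both phases pooled. A growing peak of absent k-mers at half the homozygous depth signals lost alleles.

Annotate the pseudohaplotypes, but identify one-haplotype genes by aligning unzip-style haplotigs to phased primaries, since pseudohaplotypes duplicate unpaired primary regions. Verify candidates with coverage and breakpoint reads.

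Experience with this alteration is sparse, and it guarantees neither position nor phase. Omit it if your default run loses little.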